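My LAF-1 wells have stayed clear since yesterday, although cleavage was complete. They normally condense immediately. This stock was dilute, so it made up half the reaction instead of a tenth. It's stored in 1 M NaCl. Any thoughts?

It's almost certainly the salt. Your stock now contributes 500 mM NaCl instead of 100 mM, on top of anything in the reaction buffer. LAF-1 condensation depends heavily on electrostatic interactions, and an extra 400 mM is enough to keep it dissolved.

To check, dilute some of a clear well with salt-free buffer to your usual final NaCl, which is fivefold if the stock was the only source. Droplets should appear within minutes, but this also dilutes the protein, so a clear result is inconclusive. Dialysing the pooled wells into assay buffer avoids that problem and may rescue the sample.

For the next run, concentrate the tagged stock about fivefold in its 1 M NaCl buffer, spin out any aggregates, remeasure it and return to a one-tenth addition. If it concentrates poorly, desalt it just before use into 200 mM NaCl, so that a half-volume addition contributes the usual 100 mM. Adjust the diluent to match your old final salt, and include a well of an earlier stock if you have any.

If it still stays clear at matched salt, check the final protein concentration, since dilute stocks are easily overestimated.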